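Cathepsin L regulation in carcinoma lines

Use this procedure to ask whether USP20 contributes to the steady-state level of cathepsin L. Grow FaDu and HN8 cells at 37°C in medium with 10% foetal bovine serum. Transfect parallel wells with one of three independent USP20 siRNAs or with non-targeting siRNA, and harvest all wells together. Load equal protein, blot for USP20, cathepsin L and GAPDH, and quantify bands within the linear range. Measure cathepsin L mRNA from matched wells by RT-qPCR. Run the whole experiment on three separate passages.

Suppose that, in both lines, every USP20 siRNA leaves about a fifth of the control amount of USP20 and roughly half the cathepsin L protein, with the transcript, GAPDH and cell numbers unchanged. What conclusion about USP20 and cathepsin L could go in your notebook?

The telling detail is that three independent siRNAs give the same result. Any one siRNA can silence unintended genes, but those targets depend largely on its own sequence, especially the seed region. For off-target silencing to explain this, three different sequences would each have to hit some other regulator of cathepsin L, each halving the protein while sparing its transcript, in both lines. That is very unlikely beside the simple explanation that all three remove USP20. The non-targeting control accounts for transfection itself, and unchanged GAPDH and cell numbers argue against general toxicity.

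Conclusion: USP20 helps maintain the steady-state level of cathepsin L protein in FaDu and HN8 cells. Depleting USP20 by about 80% lowers cellular cathepsin L by about 50% without changing its mRNA, so the effect arises after transcript abundance is set. This fits a role for USP20, a deubiquitinase, in limiting cathepsin L turnover. Whether it acts directly, and whether through degradation, translation or secretion, is the next question.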